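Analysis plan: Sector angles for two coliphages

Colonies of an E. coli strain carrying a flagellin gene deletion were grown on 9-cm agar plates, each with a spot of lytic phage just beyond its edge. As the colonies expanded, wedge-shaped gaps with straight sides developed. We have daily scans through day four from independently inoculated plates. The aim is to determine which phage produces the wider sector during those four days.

We will compare opening angles using straight-line fits on the existing plates.

Such fits can mislead when a population advances by chemotaxis. In that case, attractant left in the killed region pulls swimming cells in from both sides, and a widening sector may later shrink to a thin trail. Our host has no flagellar filament and advances by growth and pushing. It cannot swim up an attractant gradient, so large swim plates and a chemotaxis model are unnecessary.

An analyst unaware of phage identity will trace both sector boundaries in each final scan, fit a line to each, and record the angle between them. Residuals and earlier scans will be inspected as a routine check of fit. Plates will be excluded only for contamination, cracked agar or growth touching the wall.

Each plate will contribute one angle. We will report the mean for each phage and the difference with a 95% Welch confidence interval. The conclusion will apply to this host and the four days observed.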